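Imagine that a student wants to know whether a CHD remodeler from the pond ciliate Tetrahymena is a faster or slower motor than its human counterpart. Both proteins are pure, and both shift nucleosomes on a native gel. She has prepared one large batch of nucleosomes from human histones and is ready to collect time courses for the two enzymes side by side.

Give each enzyme nucleosomes made from its own species' histones. Then run both enzymes on both substrates, with the same DNA and saturating, single-turnover conditions. Otherwise, a poor pairing could pass for a weak motor. Remember yeast INO80: on Xenopus histones it keeps its flank preference, yet loses well over tenfold in speed and shows no evident rearrangement upon binding nucleotide. Yeast H2A, H2B and H3 put that right, even alongside frog H4. We cannot assume ciliates follow suit, so she should start with all four Tetrahymena histones and check any substitute against them.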